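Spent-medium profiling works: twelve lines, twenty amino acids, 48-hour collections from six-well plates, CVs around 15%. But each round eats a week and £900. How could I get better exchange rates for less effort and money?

I'd make the concentration changes bigger, then run fewer samples. If your 15% CV is on concentrations, it swamps the rate for any amino acid that changes by only 10 or 20%.

- Move to 24-well plates with about 0.4 mL, adjusting seeding so that key amino acids fall by 30 to 50%. Slowly exchanged ones may need a separate, longer collection. Any that run out need a shorter one, or you measure only the supply. Glutamate can go within hours in serum-free glioblastoma monolayers in physiological medium. This varies between labs, so if you grow these, check over the first three hours.
- Add a labelled amino acid standard mix in the extraction solvent, which often brings analytical CVs to around 5%.
- Use cell-free wells on each plate as your baseline to correct for evaporation and glutamine breakdown, and fill the outer wells with PBS.
- Image the same wells at the start and end, then divide the amount exchanged by the area under the growth curve. Endpoint counts underestimate rates in fast growers.
- Pool replicate wells, freeze at -80°C and submit three independent experiments together. That makes 36 samples plus blanks and QCs, with one instrument setup.

Before changing everything, compare five preparations of one spent medium with five replicate wells. Similar scatter points to the measurement, so start with internal standards. Greater scatter between wells points to seeding or evaporation.

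If only glutamine and glutamate drive your routine decisions, use enzymatic plate assays for those and save the full panel for key comparisons.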